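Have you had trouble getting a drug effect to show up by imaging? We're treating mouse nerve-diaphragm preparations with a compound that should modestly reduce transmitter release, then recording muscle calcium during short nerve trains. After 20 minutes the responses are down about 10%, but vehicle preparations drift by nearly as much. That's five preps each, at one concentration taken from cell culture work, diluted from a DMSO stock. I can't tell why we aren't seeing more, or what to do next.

The likeliest reason is the junction's safety factor. The diaphragm releases several times more transmitter than it needs to fire each fibre, so a modest reduction barely changes muscle calcium. Your result therefore doesn't show that the compound is inactive.

Remove that margin by lowering calcium and raising magnesium (start around 0.5 to 1 mM calcium and 4 to 5 mM magnesium), or by titrating tubocurarine from about 0.2 µM, until responses are roughly halved and stable. Confirm that a small further drop in calcium gives a clear decrease.

Exposure is the next suspect, as intact tissue often needs more drug and time than cultured cells. Try one, three and ten times your concentration for up to 60 minutes, watching for precipitation and keeping DMSO matched, ideally at 0.1% or less.

To reduce drift, wait for a stable baseline, minimise illumination, and hold temperature and oxygenation steady. Pair hemidiaphragms from each mouse for drug and vehicle. Direct muscle stimulation at the start and end helps separate bleaching or muscle rundown from transmission failure.

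If it remains negative, record endplate potentials and miniatures intracellularly, with µ-conotoxin GIIIB to block muscle action potentials. Quantal content tests your hypothesis directly, so I'd go straight there if you have access to a rig.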